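A toxicologist would naturally assume that heart damage is easiest to detect when an animal looks ill. Yet in mice that sicken days after one dose, blood markers of injury may already have risen and fallen, probably because their release wanes and they clear quickly. Waiting for the seemingly proper moment can mean that the evidence has gone.

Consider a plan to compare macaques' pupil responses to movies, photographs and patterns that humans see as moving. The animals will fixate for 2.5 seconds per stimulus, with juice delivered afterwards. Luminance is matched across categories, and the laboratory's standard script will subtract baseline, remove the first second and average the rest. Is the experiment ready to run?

The script imposes a wait during which a short-lived response could come and go, just as the markers do while the mouse seems well. In humans, category differences can emerge at 350–500 ms, including a constriction to illusions that begins recovering at about one second. Whether macaques do likewise needs checking. If they do, the script will overstate their pupil size for illusions and could suggest a species difference that does not exist.

Amend the plan before running it. Retain the first second, and score the complete presentation identically for all categories. Plot pilot traces to locate where they separate, and fit an early slope there, treating the human interval of 400–650 ms as a starting guess. A transient constriction should appear as a negative slope. Add non-illusory patterns matched in luminance, colour, shape, contrast and spatial frequency, since a dip alone would not establish that a monkey sees motion.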